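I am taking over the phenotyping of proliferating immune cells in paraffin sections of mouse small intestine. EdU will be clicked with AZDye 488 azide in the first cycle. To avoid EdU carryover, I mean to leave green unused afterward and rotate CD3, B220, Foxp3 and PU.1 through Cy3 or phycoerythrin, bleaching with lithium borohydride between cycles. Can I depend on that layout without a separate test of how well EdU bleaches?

Yes, I can. In these sections, the clicked dye is known to outlast two borohydride treatments, so a green Foxp3 stain could make EdU-labeled T cells look regulatory. My layout never reads an antibody in green, which makes it independent of whether EdU fades. Channels that held Cy3 or phycoerythrin are reusable after bleaching.

An EdU bleaching test would matter only if I wanted green back. I will accept one fewer channel in each later cycle and run the panel with green kept for EdU.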